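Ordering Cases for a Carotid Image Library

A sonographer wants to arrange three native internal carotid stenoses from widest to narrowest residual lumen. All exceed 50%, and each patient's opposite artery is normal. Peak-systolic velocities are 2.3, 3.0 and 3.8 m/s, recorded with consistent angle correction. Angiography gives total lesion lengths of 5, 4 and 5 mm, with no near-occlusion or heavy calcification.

Rank these cases by velocity in the usual way, placing the 3.8 m/s lesion last as probably the narrowest. Length becomes a concern from about 7 mm, where longer stenoses show higher velocities for a given area and should be modelled using length divided by area. All three lesions here measure 5 mm or less, a range with no known length effect, so no adjustment is called for. The cutoff is approximate and evidence for the effect is mixed, so compare the order with reference areas when available.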